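Glance at fly larvae carrying an inactive neuronal silencer, and you might decide that a pheromone is only mildly attractive. But this control protein can itself blunt attraction, possibly through toxicity, so truly silenced larvae look less impaired than they are. Any control that moves the outcome in the treatment's direction conceals part of the effect.

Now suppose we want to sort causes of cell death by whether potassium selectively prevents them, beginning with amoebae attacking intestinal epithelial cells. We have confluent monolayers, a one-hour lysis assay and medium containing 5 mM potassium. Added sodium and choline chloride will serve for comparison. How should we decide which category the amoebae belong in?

Those two salts are our inactive silencer, KCl is the active one, and unsupplemented medium is the normal larva. The flies can only prompt suspicion, but in these cells it is justified: at 50 mM, either control salt can stop most killing. Nobody is sure why. With everything protecting, we would file the amoebae under "nonselective".

Unlike the fly worker, we need more than an untouched group, because protection is near its ceiling. We must ask how little of each salt suffices. Dilute each twofold from 50 mM down to about 1.5, and find the concentration that halves killing relative to plain medium. Do likewise with potassium sulfate, at half the molarity. Put the amoebae under "selective" if the potassium salts agree, and both controls need reliably more.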